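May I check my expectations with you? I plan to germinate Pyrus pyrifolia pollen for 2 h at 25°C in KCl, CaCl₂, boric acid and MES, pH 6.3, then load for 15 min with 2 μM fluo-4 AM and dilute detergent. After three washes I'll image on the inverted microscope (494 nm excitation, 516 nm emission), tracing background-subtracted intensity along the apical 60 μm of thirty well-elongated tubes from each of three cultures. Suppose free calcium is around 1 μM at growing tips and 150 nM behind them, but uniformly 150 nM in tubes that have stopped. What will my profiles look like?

I'll follow the dye first. The ester must cross the wall and membrane before being cleaved, and any cleaved outside is washed away. That costs brightness, but short loading with detergent should help entry and limit accumulation in organelles. In the cytosol, with a dissociation constant of roughly 350 nM, fluo-4 would be about 74% occupied at 1 μM calcium and 30% at 150 nM.

Could natural fluorescence imitate that difference? It comes mostly from the grain's exine, far from the apex of a long tube. It would have to rival the dye and concentrate at the tip, which I think unlikely, and an unloaded sample would show it.

I also wonder whether detergent and washing will stop some tubes, since length only records past growth. Gentle handling should leave many growing, and two frames a minute or so apart will identify them.

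So I expect growing tubes to be brightest at or just behind the apex, where the tube narrows, falling over roughly 10 to 20 μm to a plateau. The peak should be about two to two and a half times the shank intensity, despite the nearly sevenfold calcium difference. Stopped tubes should be dim and approximately flat, so I would average them separately.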